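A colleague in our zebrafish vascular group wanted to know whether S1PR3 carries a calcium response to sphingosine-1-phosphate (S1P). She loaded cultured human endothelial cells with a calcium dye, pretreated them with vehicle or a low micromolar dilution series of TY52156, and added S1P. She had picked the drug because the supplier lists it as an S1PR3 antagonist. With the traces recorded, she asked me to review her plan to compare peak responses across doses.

First check which species supplies the receptor, because that decides whether the supplier's label applies. Her cells are human, and TY52156 was characterized as an S1PR3 antagonist on mammalian receptors. Her choice is sound, and she can analyze the traces as planned.

The label becomes unreliable when the drug is added to the water around zebrafish embryos. There, TY52156 at 100 µM appears to act selectively on S1pr1, so an antagonist has to be chosen by testing which zebrafish receptors' overexpression phenotypes it rescues. Receptor divergence and limited uptake are plausible but untested explanations. Her experiment involves neither a fish receptor nor an embryo for the drug to penetrate, so that screen would tell her nothing useful.

She should subtract each baseline, express the peak as a fraction of the vehicle response, and plot it against concentration across independent cultures. The ordinary controls still apply: the cells should remain healthy and respond to an unrelated agonist. A dose-dependent loss of the S1P response would then support a role for S1PR3.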